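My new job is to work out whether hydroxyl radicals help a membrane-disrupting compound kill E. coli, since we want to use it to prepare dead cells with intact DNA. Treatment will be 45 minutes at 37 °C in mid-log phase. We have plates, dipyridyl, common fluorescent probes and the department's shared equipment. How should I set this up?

The tempting design is to remove the suspected cause and see whether death continues. But that puts two treatments into one cell, and something easily tolerated in health can become harmful during injury. It may even stop suppressing what it was added to suppress.

Here I'd be binding iron in cells with damaged membranes. If they died anyway, I might dismiss radicals and approve a preparation that oxidises the very DNA we want.

In fact, dipyridyl can increase a membrane-active compound's radical signal, DNA breaks and lethality while leaving counts untouched by itself. Other labs see protection with other compounds, so I need to find out which applies. Absent rescue means little until I've seen the signal fall in co-treated cells.

So there will be six conditions: solvent or compound, each at 0, 250 and 500 µM chelator, from three independent cultures. Each gets plating and hydroxyphenyl fluorescein cytometry, with unstained samples. A persistent or rising signal goes down as inconclusive. Whatever happens, I'll cross-check without chelator, comparing aerated cultures with anaerobic starters treated in oxygen-purged medium.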